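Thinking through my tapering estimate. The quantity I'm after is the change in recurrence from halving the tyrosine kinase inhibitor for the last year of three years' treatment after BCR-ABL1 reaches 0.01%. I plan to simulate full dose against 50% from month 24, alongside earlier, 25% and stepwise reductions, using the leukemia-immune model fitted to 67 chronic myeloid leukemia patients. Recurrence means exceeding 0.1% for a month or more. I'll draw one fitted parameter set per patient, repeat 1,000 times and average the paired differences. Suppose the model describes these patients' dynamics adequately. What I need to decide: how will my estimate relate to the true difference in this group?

One possible concern is that fixing treatment at 36 months shapes the result, since longer treatment could deplete leukemia further or change immune control at cessation. That would matter if the conclusion were extended to other durations. Here, however, the target is defined as halving the dose in the last of three years, and the simulation makes exactly that comparison. The window introduces no bias, provided both arms start the clock at 0.01% and share the same follow-up and recurrence rule.

A second concern is that several parameter sets may fit a patient equally well yet predict different outcomes. Drawing across those fits carries this uncertainty into the result, and using the same set for both schedules isolates the dose change. Serious bias would require the fits to misrepresent the dose response or immune dynamics systematically, which the assumed adequacy of the model makes unlikely.

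The estimate should therefore approximate the true recurrence difference in these 67 patients, with no built-in bias in either direction. The 1,000 repeats make simulation error small, about one thirty-second of the standard deviation between draws, but do not remove parameter uncertainty. The mean paired difference should be reported with its spread across draws, as applying to this group and this 36-month schedule.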